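Breaking intestinal organoids into fragments is meant simply to propagate them. Yet a low dose of interferon gamma, tolerated after 90 minutes of recovery, reduces the number that establish if it is given straight away. By an unknown mechanism, fresh injury makes the tissue seem more sensitive than it normally is.

Botanists use Agrobacterium to carry reporter genes into cotton seedlings and measure promoter activity. Delivery also turns on wound-responsive genes, and the strains giving the strongest signal provoke the most. A handsome readout can therefore come from a badly disturbed plant.

In both cases, a preparatory step alters living material, and the alteration can be taken for its ordinary state.

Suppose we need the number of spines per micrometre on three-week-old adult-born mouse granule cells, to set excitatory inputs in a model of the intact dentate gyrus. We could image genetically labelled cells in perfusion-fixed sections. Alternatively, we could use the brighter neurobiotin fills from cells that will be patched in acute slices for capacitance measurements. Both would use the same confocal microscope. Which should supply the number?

The second route works on the neuron while it can still react. Slicing corresponds to fragmenting the organoid, and filling to delivering the reporter, with brightness no assurance of an undisturbed cell.

The analogies cannot give the direction, and neither can the spine gains known from unpatched CA1 neurons in slices. Immature granule cells can show about 45% lower density after filling than after perfusion. New spines may retract, although label and fixation differ too. The model could receive little more than half its proper input.

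Choose perfusion, with a bright, preferably spine-targeted marker, and count each modelled layer separately. Unlike the organoids, these cells have no established recovery period. Because the deficit is roughly proportional across groups, fills can still estimate a treatment's fold effect, but take the model's absolute densities from perfused cells alone.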